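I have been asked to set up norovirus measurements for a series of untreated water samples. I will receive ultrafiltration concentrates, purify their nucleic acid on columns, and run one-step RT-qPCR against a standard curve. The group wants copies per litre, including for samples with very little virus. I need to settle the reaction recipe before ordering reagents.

These extracts come from concentrates, so column cleanup doesn't mean my mix has nothing to gain. In at least one such purified extract, T4 gene 32 protein advances norovirus Ct by several cycles, whereas BSA, my habitual additive, barely moves it. Other labs' experience is mixed, so I'll run a difficult extract, spiked with target RNA, in triplicate with and without the protein at 25 ng/µL. If it rescues detection or lowers Ct beyond replicate scatter, it goes into samples and standards alike. If not, I'll leave it out.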